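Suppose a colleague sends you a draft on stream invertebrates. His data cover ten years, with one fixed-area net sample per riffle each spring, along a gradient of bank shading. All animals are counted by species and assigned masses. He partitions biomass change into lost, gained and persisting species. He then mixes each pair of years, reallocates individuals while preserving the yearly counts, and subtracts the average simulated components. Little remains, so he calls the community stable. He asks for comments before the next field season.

The subtraction cannot support that conclusion. His simulations inherit any fall in numbers, so if all species thinned out equally, they would reproduce the entire decline. They address relative abundances. For noise, he needs a comparison with no change between years in it, and I would ask for this revision.

1. Check random halves against field replicates, since their agreement has not been shown for stream nets. Take two samples in several riffles, pool each pair and divide it repeatedly. Halves are suitable if the real losses and gains sit within the resulting range. If the real ones are consistently larger, use true replicates.

2. To make halves from N animals, draw k from a Poisson distribution with mean N/2, repeating if either would be empty. Select k animals without replacement for A, leaving B.

3. Partition A against B as lag zero. Loss is minus the biomass of species exclusive to A, gain is the biomass exclusive to B, and shared species account for the rest. Within loss and gain, the richness term is the number of species involved times their community's mean biomass per species, negative for loss. The leftover is identity.

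4. Use those same halves to compare years, in biomass per half-sample. Start from each of the first five years and retain lags with at least two year pairs.

5. Regress sign(x)√|x| for each component on lag, including zero, interacting with shading. Include random effects for riffle, starting year and comparison year.

6. Fit 1,000 random subsets in which no riffle-year appears twice. Give the median and the 2.5th and 97.5th percentiles.

7. Refit without lag zero, and graph the baseline and sample coverage by calendar year, since both can fall as catches shrink.

For the unreplicated record, he should rewrite his conclusion around the trends that hold both with and without lag zero.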